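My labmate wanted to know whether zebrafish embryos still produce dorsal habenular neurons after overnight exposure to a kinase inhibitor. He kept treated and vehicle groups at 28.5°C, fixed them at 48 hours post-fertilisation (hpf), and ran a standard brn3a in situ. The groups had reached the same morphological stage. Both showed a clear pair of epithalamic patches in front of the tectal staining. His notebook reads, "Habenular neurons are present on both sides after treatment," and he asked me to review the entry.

His reading is sound. Paired patches in this region are deceptive when the probe is cxcr4b and the embryos are around 28 hpf. That probe also picks out pineal projection neurons, which sit on both sides of the midline before the habenulae have much signal of their own. Those neurons can survive a treatment that eliminates habenular progenitors.

He, however, stained for brn3a at 48 hpf. In that position and at that age, it marks post-mitotic habenular neurons, the very cells he is asking about. He can complete the ordinary analysis with the embryos he has.

1. Record the staging of both groups, so that readers know the comparison is between equally developed embryos.
2. Mount the heads dorsal side up and photograph them at the same magnification and illumination. Code the files to hide the treatment during scoring.
3. Check that each embryo has tectal staining, which shows that the probe penetrated and the detection worked. Note any technical failures separately.
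4. Locate the habenular patches in front of the tectum, and mark the left and right as present or absent. Keep the tectal signal out of this score.
5. Decode the files and verify that essentially all vehicle embryos are positive.
6. Report how many embryos in each group have signal on both sides, one side or neither, with a representative image.

The wording of his conclusion also fits the evidence. He claims that the neurons are present, which a conventional in situ can establish, and he makes no claim about their exact number or their axons. I would approve the entry once the tallies are attached, with no additional marker or time point.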